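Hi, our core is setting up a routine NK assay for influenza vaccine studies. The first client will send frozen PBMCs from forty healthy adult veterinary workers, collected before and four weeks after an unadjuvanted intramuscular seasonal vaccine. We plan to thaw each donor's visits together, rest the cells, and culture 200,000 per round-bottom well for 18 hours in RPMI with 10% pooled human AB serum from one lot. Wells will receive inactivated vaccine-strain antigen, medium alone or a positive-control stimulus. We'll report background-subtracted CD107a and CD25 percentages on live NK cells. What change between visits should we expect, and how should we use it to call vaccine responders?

I need to start with why NK cells would respond more after vaccination. In an 18-hour PBMC culture, antigen-specific T cells supply IL-2, antibody complexes engage CD16, and accessory cells supply innate cytokines. A large rise is plausible when vaccination creates T-cell memory and antibody that were previously absent.

These adults, however, will almost all have encountered influenza through infection or vaccination. Their baseline cells should already supply IL-2, including in response to conserved epitopes in a new strain, and an unadjuvanted seasonal dose usually boosts that memory only modestly. Veterinary work gives me no reason to think they are naive.

The serum narrows the difference further. Pooled adult serum almost certainly contains influenza IgG, which can drive CD107a at both visits. Using one lot keeps that stimulus constant, while the donor's own antibody rise, the main effect of this vaccine, never enters the well. Subtracting the medium control removes neither existing recall nor immune-complex activation, because both require antigen.

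I am less worried about handling. Thawing visits together limits batch differences, resting helps recovery, and the positive control exposes unresponsive samples. Each well should also contain thousands of NK cells, enough for counting. Those features make the measurement credible, but cannot enlarge the biological change.

I therefore expect substantial antigen responses at both visits, with a small or undetectable average increase, perhaps clearer for CD25, and some donors declining, though labs have reported mixed results on whether the change stays this small in pooled serum. I can't justify a numerical effect size from this design. Forty pairs might reveal a modest group shift, but individual differences combine the noise of four wells with ordinary variation over a month. A fold-rise cutoff would favour low baselines and miss people whose antibodies rose well.

I would report paired changes as continuous outcomes with confidence intervals and would not call vaccine responders from this assay, because the risk of labelling successfully vaccinated people as nonresponders is high. If the client needs that classification, it should come from haemagglutination inhibition titres on paired sera.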